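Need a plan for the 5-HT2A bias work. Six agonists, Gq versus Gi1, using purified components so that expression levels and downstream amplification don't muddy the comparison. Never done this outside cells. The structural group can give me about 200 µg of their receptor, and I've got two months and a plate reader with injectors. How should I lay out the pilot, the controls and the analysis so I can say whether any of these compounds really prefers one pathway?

I'd use GTPase-Glo with purified Gq and Gi1 heterotrimers. At 100 nM in 10 µL, your receptor covers over 3,000 wells.

1. In week one, secure the G proteins and confirm the receptor has no ICL3 fusion, inactivating mutations or residual ligand. If it's in detergent, reserve some for nanodiscs or bicelles.

2. Through week three, pilot serotonin with 30 to 300 nM receptor, 500 nM G protein and 5 µM GTP for 30 to 120 minutes, keeping consumption linear. Include vehicle, antagonist, GTP standards and compounds without receptor. If Gi1 barely responds, try nanodiscs.

3. Through week six, run ten concentrations in duplicate on three days, with serotonin on every plate.

4. Compare ΔΔlog(Emax/EC50) against serotonin, flagging bias when multiplicity-adjusted confidence intervals exclude zero. EC50s near the receptor concentration reflect depletion, and undetectable Gi1 responses may simply mean weak agonism.

5. Through week eight, retest flagged compounds in lipid alongside serotonin and vehicle, since detergent may suppress one pathway for one ligand even when controls work. Claim bias if it persists, ideally in cells too.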